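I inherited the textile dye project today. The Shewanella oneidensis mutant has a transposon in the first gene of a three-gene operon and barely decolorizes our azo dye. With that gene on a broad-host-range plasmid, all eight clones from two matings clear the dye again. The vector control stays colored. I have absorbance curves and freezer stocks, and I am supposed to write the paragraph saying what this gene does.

What do those curves tell me? Introducing the plasmid fixed something. The transposon may have shut off genes two and three as well, and I would be assuming that they stayed off in the rescued cells.

I cannot assume that. The cloned gene matches the chromosome, so a crossover past the transposon could put the plasmid promoter and a good copy in front of both neighbors. The cells would still be resistant. A double crossover could simply repair the locus. My vector control has no matching sequence, so it tests neither possibility. Eight agreeing clones feel reassuring, but all eight could have regained expression. Evidence for this mechanism is indirect, and I know of no rate for Shewanella, so I need to look.

First I will regrow wild type, mutant, vector control and the rescued clones, splitting each culture between the dye assay, RNA and DNA. The key measurement is RT-qPCR for genes two and three in the rescued clones themselves.

Then I will run two kinds of PCR. Chromosomal primers beyond the cloned fragment will give a wild-type band if the transposon has gone. A vector primer paired with a chromosomal primer will detect integration. A successful miniprep would settle nothing, because free and integrated copies can coexist.

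If the dye clears with both neighbors still off, I can write that gene one suffices for rescue. If they have come back on, I can only name the operon. In that case I will build an unmarked in-frame deletion and complement it from a distant site with minimal overlap, or supply just genes two and three to the mutant. Either way, I will measure expression again.

I should also search our collection for an equally polar insertion that spares gene one's function. Normal decolorization there would support a role for gene one even if this rescue proves uninformative.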